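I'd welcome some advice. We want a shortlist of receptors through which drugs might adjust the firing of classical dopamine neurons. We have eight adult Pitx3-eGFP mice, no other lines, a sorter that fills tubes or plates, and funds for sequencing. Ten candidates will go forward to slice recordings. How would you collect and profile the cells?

Start with the fact that you have just one label for finding them. A gene known for one lineage is often active in others, whose properties then get booked to the wrong cells. In mouse placenta, a standard blood vessel driver also marks tissue around the maternal blood, probably because that tissue expresses the same gene, and so exaggerates the fetal vasculature.

In your tube, the surplus would be other midbrain neurons. Their receptors could rank highly, and you might spend months testing drugs on cells that lack the target.

Specifically, Pitx3-eGFP includes Dat-low neurons, of which roughly half lack dopamine machinery. Adult dissociation and sorting can boost the group from about one labelled cell in nine to more than one in two, though that size is thinly documented. A viability gate won't exclude them.

I would index-sort into plates and sequence single cells. For each mouse, sum the clusters co-expressing Th, Slc18a2 and Slc6a3, and rank receptors from those alone. Keep two mice for sections spanning the midbrain and its midline, count reporter, TH and Slc6a3 overlap, and use those counts to judge how far your sort departs from the tissue.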